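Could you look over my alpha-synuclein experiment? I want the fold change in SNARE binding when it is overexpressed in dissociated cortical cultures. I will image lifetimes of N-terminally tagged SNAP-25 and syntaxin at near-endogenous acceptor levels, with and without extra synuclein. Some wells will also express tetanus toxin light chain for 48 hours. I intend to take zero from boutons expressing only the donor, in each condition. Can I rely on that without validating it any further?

Yes. Without an acceptor there is no FRET between your tags, so those boutons are the right zero and need no toxin experiment to justify them.

Keep acceptor expression matched across the two-tag groups, and fit every decay the same way. In each condition, subtract the donor-only bound fraction from the two-tag value. Then divide the synuclein result by the control result.

Your tetanus wells could not do this job. In these cultures, cutting VAMP2 clears SNAP-25/syntaxin FRET from shafts but leaves boutons around 12–16% bound, nearly half their usual level. Subtracting that would shrink your denominator and exaggerate the fold change. If synuclein acted on the surviving signal, subtracting each condition's treated value could erase the effect entirely.

Give those wells their own panel, labelled toxin-resistant FRET. Describe any shift there as altered binding, since a signal that outlasts release cannot show that more vesicles are ready to fuse. Claiming two-protein complexes would take further evidence, such as persistence in a VAMP2 knockout.

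Proceed with your donor-only baseline as planned.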